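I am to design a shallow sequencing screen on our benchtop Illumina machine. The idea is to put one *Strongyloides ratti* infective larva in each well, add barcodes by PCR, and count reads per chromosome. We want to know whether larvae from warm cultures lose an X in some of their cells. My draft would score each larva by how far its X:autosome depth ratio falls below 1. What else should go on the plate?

These counts will come from fragments that have been amplified, sequenced and mapped, so they reflect recovery as well as chromosome number. Ordinary XX infective larvae yield a ratio of roughly 0.7 in PCR-amplified Illumina libraries, with GC bias the leading suspect. My draft would read that as X loss in about 60% of cells. I can't just adopt 0.7, because it is a one-dataset figure and experience differs among labs.

So I need infective larvae from normal cultures on each plate, with identical lysis and PCR. Their mean ratio will be b. I will also compare their X and autosomal depth in windows of matching GC, and revisit the mapping if a gap survives.

For a test larva with ratio R, the estimated share of XO cells becomes 2(1 − R/b), provided both cell types share the bias and contribute about equal DNA. I don't know how accurate that will prove, so only larvae clearly below the controls' spread will count as candidates.

I will reserve the control wells now, and score against b unless it turns out to be about 1.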